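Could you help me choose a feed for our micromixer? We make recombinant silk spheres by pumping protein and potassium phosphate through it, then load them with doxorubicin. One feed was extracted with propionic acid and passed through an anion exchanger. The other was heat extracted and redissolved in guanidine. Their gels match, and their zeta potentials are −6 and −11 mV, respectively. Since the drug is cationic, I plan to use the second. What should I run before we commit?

Run both feeds and choose from the spheres, because assembly can reverse the charge ranking. Acid-extracted silk that never meets guanidine can give porous spheres about twice as negative, holding over half again as much doxorubicin. The evidence is preliminary and limited to one silk, so check it in your mixer.

1. Compare the feeds by circular dichroism at 1 mg/ml. Extra beta-sheet may alter packing, and gels cannot reveal it.
2. Pump one volume of silk against ten of 2 M potassium phosphate, pH 8, matching protein concentration and flow rate.
3. Wash the spheres, measure their zeta potential in 10 mM NaCl, and take electron micrographs.
4. Incubate 1 mg overnight in 1 ml of 25 µg/ml doxorubicin, with net-neutral rhodamine B in parallel. Loading is the concentration lost from the supernatant, times volume, divided by sphere mass. An advantage for doxorubicin alone suggests electrostatics.

If the acid feed wins, use it unchanged. Precipitating it and redissolving it in guanidine thiocyanate should give smaller, smooth spheres, but you would need to remeasure charge and loading.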